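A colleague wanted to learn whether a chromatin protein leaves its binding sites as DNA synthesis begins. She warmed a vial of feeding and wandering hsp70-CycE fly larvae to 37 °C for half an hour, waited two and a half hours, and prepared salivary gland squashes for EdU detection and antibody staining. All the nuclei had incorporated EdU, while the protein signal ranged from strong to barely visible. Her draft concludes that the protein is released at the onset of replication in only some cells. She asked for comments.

An EdU-positive nucleus can be anywhere in S phase, so a fully labeled slide need not contain nuclei of the same stage. Her variable staining could simply reflect how long each nucleus had been replicating.

Her treatment makes that plausible. Following 37 °C, cells begin the induced round over a long interval, probably because the heat shuts down general transcription and some recover sooner than others. The most valuable change is to lower the bath to 35 °C, which narrows entry to around 20 minutes. She should also leave out the feeding larvae, whose ongoing endocycles add unrelated S phases.

For the repeat, I would pick only third instars about to pupate and hold them at 35 °C for 30 minutes in a damp, ventilated tube, with every animal below water level. After recovery at room temperature, she should dissect one group 70 minutes after heating ends, when entry is beginning, and another at 90 minutes, when almost all nuclei should have started. The glands need 7–10 minutes in PBS containing 4 µM EdU, followed at once by fixation and then her staining.

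Those times come from SuUR mutants raised at 18 °C, and support for the cooler pulse is qualitative. She should therefore first collect at ten-minute intervals between 60 and 100 minutes, beside equally mature unheated larvae, and find the first point when nearly every nucleus has an early pattern. This begins as weak labeling with a few dozen bright sites in open regions and puffs, sparing compact bands, and develops into brighter paired stripes. Nuclei labeled only at thick bands and the chromocenter are probably finishing a natural round and should be scored separately.

If she later wants to follow the protein into late S phase, she should use unheated animals. Induced material is useful for only about three hours and appears to stall midway.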